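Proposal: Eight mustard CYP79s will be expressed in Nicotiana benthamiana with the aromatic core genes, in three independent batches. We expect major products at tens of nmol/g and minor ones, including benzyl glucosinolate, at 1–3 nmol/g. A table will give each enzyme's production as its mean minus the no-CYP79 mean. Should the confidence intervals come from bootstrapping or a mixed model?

Review: Both methods would describe scatter around a difference that assumes signal and background simply add. Where the two share biological machinery, introducing one can shrink the other. The resulting error repeats in every batch, and neither interval will reveal it.

In these leaves, the candidate's oximes and presumably the host's feed the same downstream enzymes. Benzyl background, about 1 nmol/g, can become undetectable with a highly active CYP79, although examples are few and competition is only a proposed explanation. Your major products will barely notice, but the minor ones could be understated by a third or erased altogether.

I would change what the table contains. Give unsubtracted means and detection limits, with columns for the no-CYP79 control and for dose-matched CYP79D2, which shows whether benzyl background survives an unrelated enzyme. Where attribution is needed, use the range from max(0, M − B) to M, with M the candidate mean and B the no-CYP79 mean. Thus 2.2 against 1.0 gives 1.2–2.2 nmol/g, provided the candidate doesn't raise host production. Label the table as specific to the aromatic pathway, and report sampling error separately, from a model that includes batch.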